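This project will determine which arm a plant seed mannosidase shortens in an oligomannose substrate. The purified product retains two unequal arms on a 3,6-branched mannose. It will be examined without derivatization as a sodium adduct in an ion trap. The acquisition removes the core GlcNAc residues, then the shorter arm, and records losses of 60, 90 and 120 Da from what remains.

We will match references to cleavage order, expecting a retained 6-arm to give approximately 4:6:1 when the 3-arm leaves last and 5:3.5:1 when the core leaves last. Using the latter throughout could make a selective enzyme appear to trim both arms.

A retained 3-arm will require a 90 Da loss at least fivefold above each alternative. Every assignment will be checked with the cleavages reversed. We will suspect mixed products only when that loss exceeds its route's range (6±1 or 3.5±1, respectively) without dominating fivefold. Since these references are thinly validated, we will first verify them with known isomers.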